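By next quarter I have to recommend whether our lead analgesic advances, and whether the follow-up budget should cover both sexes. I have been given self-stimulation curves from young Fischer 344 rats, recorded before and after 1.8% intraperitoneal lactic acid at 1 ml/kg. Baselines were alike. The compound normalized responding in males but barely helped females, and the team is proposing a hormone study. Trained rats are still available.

Before recommending anything, I need to match the acid's behavioral effect across the sexes. Females of this strain can need only about a third of the male concentration, so our compound may simply be a weak drug that faced a milder challenge in males. The picture from other laboratories is mixed, so I will test that explanation here.

First, I will fit sigmoid frequency-rate curves for maximal rate (Rmax) and the frequency giving half of it (EF50). Both must stay within 15% of their means for five sessions.

Next, I will pilot rising concentrations in a few rats per sex, expecting to finish around 1.8% in females and 5.4% in males. No female gets 5.4%. Even once, it may practically wipe out responding and leave it impaired two weeks afterward. The evidence there is scant, and the cause and full duration are unknown.

For every session, I will calculate Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression. I need both because females can lose Rmax without shifting EF50. My working concentrations will be those giving similar, partial Rmax losses.

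Those differences conceal carryover, so no rat gets retested until it regains its original baseline.

Then I will counterbalance vehicle, our compound, and a positive control, ketoprofen at 3 mg/kg subcutaneously 30 minutes before acid. Ketoprofen should mainly restore Rmax.

Finally, I will analyze each sex alone, because sex and concentration are now confounded, and put acid strength beside every efficacy estimate. Matched behavior does not prove equal pain or inflammation. Asking about acid sensitivity itself would take identical, tolerable concentrations, and another strain, age, or behavior would need recalibration.

If the male benefit disappears under the stronger challenge, I will report limited efficacy and advise against the hormone study. If it survives while females remain unprotected, the difference deserves follow-up.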